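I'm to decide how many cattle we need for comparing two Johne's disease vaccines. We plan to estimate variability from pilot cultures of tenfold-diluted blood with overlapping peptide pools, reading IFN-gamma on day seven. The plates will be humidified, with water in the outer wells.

Evaporation is the obvious worry, but the humidity and water border cover that. What bothers me is leaving a digestible molecule with enzymes, which keep working whether I intend it or not. Yeast membranes used to make a fatty acid's coenzyme A ester can also split it, making a favoured substrate look poor.

Bovine proteases might likewise consume my peptides. Responses squashed towards zero would give me a misleading mean and variance, and so the wrong number of animals.

Pools can fail in week-long human whole blood, probably through degradation, though laboratories differ and cattle remain a guess. Before calculating anything, I'll test a known antigen as peptides and as protein, overnight and at seven days, in sensitised and unexposed cattle. Unless the peptides hold up, I'll base the pilot and study on recombinant protein, starting at 5 µg/mL with endotoxin below 0.1 EU/mL, and save pools for overnight work.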